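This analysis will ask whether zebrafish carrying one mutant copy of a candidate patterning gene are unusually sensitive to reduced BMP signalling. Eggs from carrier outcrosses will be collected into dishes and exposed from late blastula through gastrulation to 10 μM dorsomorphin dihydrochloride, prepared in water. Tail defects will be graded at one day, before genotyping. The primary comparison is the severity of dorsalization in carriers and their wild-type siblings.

Dechorionate all embryos, including water controls, before dosing, and restrict the primary analysis to embryos prepared that way. This exposure should then dorsalize wild types moderately, giving a baseline against which extra sensitivity can show. Dosing eggs as collected reportedly gives a far smaller response, so both genotypes could look nearly normal and conceal a real difference. Because that report comes from a single laboratory and was not quantified, first divide one clutch into intact and dechorionated groups, give each drug or water, and compare the frequency and severity of defects.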